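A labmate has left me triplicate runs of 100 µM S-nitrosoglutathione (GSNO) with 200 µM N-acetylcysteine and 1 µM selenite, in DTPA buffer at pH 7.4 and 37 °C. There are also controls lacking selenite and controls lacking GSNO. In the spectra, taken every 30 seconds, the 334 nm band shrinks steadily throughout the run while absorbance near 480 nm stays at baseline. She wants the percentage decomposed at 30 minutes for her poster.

Can I use the last reading as it stands? It would mislead me if secondary products were absorbing, as can happen with thiol and roughly 10 µM selenite or more. In those mixtures, A334 falls and then recovers, broad absorbance appears in the visible region, and subtracting A500 fails to remove it.

Her spectra answer the question. Nothing grows near 480 nm, and the band never turns upward. With no sign of product interference across the whole run, the ordinary endpoint calculation is appropriate.

1. I will calculate A = A334 − A500 for the starting spectrum and the 30-minute spectrum of each run, allowing for any appreciable dilution from the additions.
2. I will check that the starting value is sensible. For 100 µM GSNO in a 1 cm cuvette, it should be close to 0.09.
3. I will calculate percent decomposition as 100 × (A_start − A_30min)/A_start, using each replicate's own starting value.
4. I will apply the same formula to the controls lacking selenite. With DTPA present, I expect little loss, and showing that number alongside will make the contribution of selenite clear.
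5. I will include the readings from the controls lacking GSNO as a record of reagent background.
6. I will send her the mean and standard deviation of the three runs, together with the concentrations, pH, temperature and incubation time.

If a distinct 334 nm band is still there at the end, I will read it as remaining GSNO. N-acetylcysteine supports a slower reaction than cysteine, homocysteine or glutathione, and this selenite dose is low, so incomplete breakdown would be unsurprising. Since the signal is still falling, the caption should say "decomposed at 30 minutes" so that nobody takes it for the final extent. She needs no further measurements for this number.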